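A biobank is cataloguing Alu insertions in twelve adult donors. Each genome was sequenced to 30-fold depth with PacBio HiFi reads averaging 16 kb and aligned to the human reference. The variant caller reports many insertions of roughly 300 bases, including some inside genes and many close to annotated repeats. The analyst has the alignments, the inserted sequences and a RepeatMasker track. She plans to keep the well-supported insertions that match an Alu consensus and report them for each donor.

Confirm that individual reads contain the whole extra segment, with confidently placed sequence on both sides. The reason follows from how an insertion appears in these data.

Suppose two landmarks lie D bases apart in the reference. A chromosome with an insertion of length L between them yields reads in which they lie D + L apart. Subtracting gives L directly, and the read supplies the inserted bases too.

Short-read callers often have to infer that extra sequence, and the inference can fail in two ways. Reads from existing 7SL RNA copies resemble an Alu consensus, because Alu descends from 7SL. Also, an unusually sized fragment with one end in a reference Alu can suggest a new copy nearby. Such callers need a 200 bp exclusion around 7SL annotations and, for pair-only calls, about one fragment length around reference Alus.

Here the reads are accurate and about 16 kb long. An existing Alu or 7SL copy appears in both the read and the reference, so it cancels in the subtraction. There is also no unsequenced gap between mates whose length must be assumed. Neither error applies, and those masks would discard real insertions. The analyst's plan therefore stands:

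1. Keep insertions spanned by several confidently mapped reads that agree on position and length.
2. Build a consensus of the inserted bases at each site.
3. Classify it against a repeat library, retaining those whose best match is Alu over most of their length. A poly(A) tail and a target site duplication add support.
4. Merge equivalent calls across donors, and genotype each donor from the reads with and without the insertion.
5. Inspect the alignments for any call that will carry a biological claim, such as an interrupted exon.

Report the calls that pass, including those beside annotated repeats.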